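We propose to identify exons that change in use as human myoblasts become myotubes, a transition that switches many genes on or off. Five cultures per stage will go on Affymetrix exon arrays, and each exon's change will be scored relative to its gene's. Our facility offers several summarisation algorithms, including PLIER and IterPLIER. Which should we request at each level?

Your score depends on a baseline that itself differs between the groups. Whenever a baseline responds more strongly than the measurement it corrects, the surplus looks like a finding. In yeast DNA repair assays, a control plasmid bearing telomere repeats can yield few or no colonies in Pif1-deficient cells, probably because it is poorly maintained, and dividing by a depressed count flatters repair.

Here the baseline is the gene summary. Pairing IterPLIER genes with PLIER exons is tempting, but the gene changes come out too large for the exon changes. Muscle genes that switch on would seem to skip exons, and genes that switch off would seem to include them.

Please request RMA at both levels. Run apt-probeset-summarize with -a rma twice, using core probesets for exons and core meta-probesets for genes. The output is already log2, so subtract directly within each sample and test between stages. Before choosing exons for RT-PCR, verify that the splicing index is essentially uncorrelated with gene fold change.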